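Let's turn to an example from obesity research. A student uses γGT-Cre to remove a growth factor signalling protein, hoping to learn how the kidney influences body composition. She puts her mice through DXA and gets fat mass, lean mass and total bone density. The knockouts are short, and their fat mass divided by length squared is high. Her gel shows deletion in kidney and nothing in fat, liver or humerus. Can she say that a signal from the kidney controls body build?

She should test the backbone for deletion and X-ray it before saying so. This driver can recombine in spine while a long bone looks untouched. Remember your embryology: limb bones come from lateral plate mesoderm, vertebrae from somites, and the cord from neural tube. A brief burst of Cre in one lineage marks it for life. If her mice have wedged vertebrae, their length falls, her fat index rises with no extra fat, and projected bone density can move either way.

So what does she collect? She takes kidney cortex, lumbosacral spine and a long bone in separate tubes, plus gut and endocrine organs. Ideally she separates cord from vertebrae and adds tail vertebrae. She does this for several mice, including any crooked ones. To screen for germline deletion she uses ear or muscle, because a band from tail might just be regional activity.

Next she looks at shape. She scores tails from birth, radiographs even the mice that look fine, and counts malformations by genotype. A focal defect present in a newborn points toward development.

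Then she splits her measurements into limb, spine and whole body. This is where her conclusion can change. With a positive spine, length, total density and anything divided by length are suspect. Changes in an unrecombined humerus, backed by mineral and hormone data, make a better case for something circulating. Both effects can occur in one mouse.

Now, our knowledge here rests on one floxed gene, and the recombined cells haven't been identified. She should therefore examine a Cre reporter in embryos and adults and ask whether the labelled cells express her gene. If they never do, the deletion may be harmless.

Finally, she repeats the knockout with an independent or adult-induced proximal tubule driver, including Cre-negative null/flox controls if she uses a null allele. If kidney dysfunction is comparable but the shortness disappears, she should suspect an extrarenal or developmental cause.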